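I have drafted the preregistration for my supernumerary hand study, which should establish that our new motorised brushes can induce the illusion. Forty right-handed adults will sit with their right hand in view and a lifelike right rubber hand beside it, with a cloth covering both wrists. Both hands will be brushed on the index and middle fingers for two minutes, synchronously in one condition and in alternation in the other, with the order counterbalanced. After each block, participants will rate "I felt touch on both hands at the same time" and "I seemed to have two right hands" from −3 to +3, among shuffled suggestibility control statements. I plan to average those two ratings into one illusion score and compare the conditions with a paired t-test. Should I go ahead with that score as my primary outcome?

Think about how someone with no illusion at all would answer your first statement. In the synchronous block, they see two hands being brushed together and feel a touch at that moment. But they feel it only on their own hand, so they should reject the statement, just as they would during alternation. Agreement means that the rubber hand has also become a place where touch is felt, which is one of the things you want your brushes to achieve.

Could combining that with the second rating hide a real effect? It could if one item stayed high in the control while the other dropped. A wrong-sided rubber hand brushed in synchrony might do that, since the touches would still coincide even though the hand no longer fitted the body. Your conditions differ in synchrony itself, however, and both the doubled touch and the sense of an extra right hand depend on it. Each item should therefore be higher in the synchronous block, and averaging them should reduce some of the noise of a single rating.

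So yes, keep the averaged score as the primary outcome and compare the conditions with the paired t-test as you have drafted it.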